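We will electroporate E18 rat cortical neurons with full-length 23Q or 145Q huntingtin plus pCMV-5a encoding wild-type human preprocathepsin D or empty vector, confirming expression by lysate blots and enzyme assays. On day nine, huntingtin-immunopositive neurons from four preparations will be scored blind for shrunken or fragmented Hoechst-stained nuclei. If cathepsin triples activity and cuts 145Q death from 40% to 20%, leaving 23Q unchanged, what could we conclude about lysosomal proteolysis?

Lysate cathepsin assays were developed on tissues containing endogenous enzyme, and reading them as lysosomal activity assumes that the enzyme is properly sorted and matured. Overexpression could break that assumption, since precursor held elsewhere can activate in an acidic assay buffer.

Your material should largely meet it, though. Wild-type preprocathepsin D carries its signal peptide and lysosomal targeting determinants, which rat neurons recognise. A threefold increase is moderate, even allowing for higher levels in the transfected cells. Surplus enzyme is generally secreted as precursor, with little activity at neutral pH, while delivery to lysosomes continues. For missorting to explain the result, lysosomal enzyme would have to barely rise while the misplaced protein halved death, which is the less likely reading. Your blots can check this, because more of the mature heavy chain, at roughly 30 to 34 kDa, indicates arrival in acidic compartments.

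A second concern is that co-expression could lower huntingtin synthesis. The empty vector matches DNA load, and this moderate expression makes competition strong enough to halve death less likely, although lower huntingtin on a blot would not by itself prove degradation.

You could conclude that extra cathepsin D protects these neurons against 145Q toxicity without changing survival with 23Q. With more mature enzyme on the blots, that reasonably supports the idea that increasing lysosomal proteolytic capacity is protective. It would not yet show that huntingtin itself is cleared faster, which needs a turnover measurement, and a catalytically inactive mutant would directly test the requirement for proteolysis.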